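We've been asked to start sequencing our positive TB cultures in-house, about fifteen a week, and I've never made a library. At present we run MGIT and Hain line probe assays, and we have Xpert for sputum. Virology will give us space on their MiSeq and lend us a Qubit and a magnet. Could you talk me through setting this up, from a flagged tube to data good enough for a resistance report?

I'd run one weekly batch using Illumina DNA Prep and TB-Profiler, allowing about five working days.

- Confirm TB complex and purity, and keep a backup culture. Pellet 1 to 2 mL of MGIT broth, ideally a few days after flagging.
- Heat-inactivate in containment, commonly at 95 °C for 30 minutes. Validate the kill locally before anything goes to virology.
- If you use GenoLyse for Hain, pilot it first, including on low-yield cultures. Although alkaline, it can give good libraries once purified. Saline-wash and DNase-treat the cells, lyse for ten minutes at 95 °C, neutralise, spin and ethanol-precipitate the supernatant. Otherwise, bead-beat. Either way, clean with 1× AMPure beads and measure by Qubit dsDNA HS. CTAB is slower but useful for difficult samples. Avoid Xpert reagent, whose extracts can fail despite high yields.
- Use 1 to 100 ng per library, matching PCR cycles to input. Include an extraction blank and H37Rv.
- Pool equally and run 2 × 300 on a v3 kit, starting around 10 to 12 pM with 1% PhiX. A v2 2 × 150 run is faster but tight for fifteen.
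- Aim for at least 50× depth, check contamination and coverage of each resistance gene, and interpret against the WHO mutation catalogue.

You'll also need a thermocycler, separate pre- and post-PCR areas and a refrigerated microcentrifuge or bead beater, depending on the extraction. Practise on eight known isolates with someone from virology, then validate against your reference laboratory before reporting. Keep Hain for urgent answers and phenotypic testing for uncertain variants and newer drugs.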